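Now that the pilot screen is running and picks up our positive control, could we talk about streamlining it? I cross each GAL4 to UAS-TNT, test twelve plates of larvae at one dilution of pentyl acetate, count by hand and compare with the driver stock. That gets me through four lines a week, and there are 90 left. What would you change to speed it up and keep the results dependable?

First, replace the individual driver stock comparisons with one shared control, UAS-TNT crossed to the drivers' background strain. This saves plates and guards against false hits, since the TNT line may lower attraction by itself, even after backcrossing. Test it at your dilution alongside an outcrossed driver. If it responds normally, keep that dilution. Otherwise, pick the lowest concentration at which both are strongly and similarly attracted. Recheck your positive control and any hits against it.

Then split the screen into two stages. Screen each line on four plates over two days, then give only the candidates the full twelve from a fresh cross. That should get you to roughly ten lines a week. Draw random sets of four plates from your rechecked data and choose a lenient cutoff that catches the positive control at least 95% of the time. Use six plates if four won't do, or if you want weaker hits.

Run six to eight plates of the shared control and a few of the positive control each day. Save the outcrossed driver and inactive TNT controls for retests, where hits must differ from both active TNT alone and the driver with inactive TNT.

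Photograph plates at the endpoint and count later in Fiji, checking about twenty against hand counts. You can then stagger plates a minute apart. Set up crosses in weekly batches, and expand the TNT stock now, because virgins will probably be your next bottleneck.

Keep to a single dilution for screening, but record how many larvae stay near the start so you can flag poor crawlers. Add a second dilution and another odor for confirmed hits.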